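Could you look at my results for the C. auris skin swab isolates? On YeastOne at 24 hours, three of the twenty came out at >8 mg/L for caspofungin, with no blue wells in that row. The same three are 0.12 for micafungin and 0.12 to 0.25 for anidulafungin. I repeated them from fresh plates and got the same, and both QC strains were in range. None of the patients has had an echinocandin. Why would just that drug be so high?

This is most likely a caspofungin testing artefact. Many C. auris isolates keep growing at high caspofungin concentrations, known as paradoxical growth or the Eagle effect, probably because cell wall stress makes them produce extra chitin. Micafungin and anidulafungin provoke this much less. The indicator reports metabolism, so even inhibited cells can turn the whole row pink, giving a reading of >8. Because it is a property of the isolate, it repeats, and the QC strains won't reveal it.

The less likely explanation is an FKS1 mutation, which can also give an all-pink row. Mutations usually lift the other two echinocandins above 0.25 mg/L on YeastOne, though often not to the CDC tentative breakpoint of 4 mg/L. That 0.25 is only a provisional screening value, but none of yours exceeds it. The lack of drug exposure also counts against a mutation, although resistant strains can spread between patients.

Here is what I would do:

1. Inspect the caspofungin wells at 24 hours with a magnifying mirror, ignoring the colour. Record the lowest concentration with about 50% less growth than the control, even if growth returns higher up, and note the endpoint used. I would expect about 1 mg/L or less. This reading is subjective and off-label, so get a second reader and validate it before reporting from it. Reading later makes paradoxical growth and trailing worse.
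2. Base your interpretation on micafungin and anidulafungin, still read by colour, since reading them by growth can hide resistance. Leave the three out of any resistance count. A suitable comment is "Micafungin and anidulafungin MICs do not suggest echinocandin resistance. Caspofungin is not reported because testing is unreliable for this species."
3. If no well shows that reduction, either of the other drugs ever exceeds 0.25 mg/L, or you need confirmation for publication, request FKS1 hotspot sequencing and reference broth microdilution for micafungin and anidulafungin. Wild-type sequence with low MICs would settle it, whereas a hotspot mutation should be treated as probable resistance.

Another YeastOne run is unlikely to add anything, unless you need fresh 24-hour plates for step 1. Skin colonisation needs no antifungal treatment, but freeze the three isolates so you have a baseline if any of these patients develops an infection, and test that new isolate in its own right.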